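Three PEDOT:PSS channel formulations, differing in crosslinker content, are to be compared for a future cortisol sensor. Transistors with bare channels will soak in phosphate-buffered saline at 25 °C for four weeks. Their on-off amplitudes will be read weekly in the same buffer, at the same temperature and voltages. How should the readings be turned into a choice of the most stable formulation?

The channels are bare, so no aptamer binding contributes to these readings. With a cortisol aptamer gel on top, the ligand response can change sign or vanish between about 20 and 35 °C, and one temperature can mislead. This experiment has neither aptamer nor ligand, and the usual retention calculation follows directly.

At fixed voltages, the on-off amplitude A is the difference between the on and off drain currents. It depends on the channel's dimensions and on how well the polymer stores and transports charge. Write it as A(t) = A(0) × R(t), where A(0) contains each device's starting geometry and performance, and R(t) describes what soaking has changed.

Dividing gives R(t) = A(t) / A(0). This removes initial differences between devices, leaving the fraction of performance retained. Calculate it for each transistor, then average over replicates of each formulation and plot the means and their spread against time.

Run the comparison at 25 °C as planned, and choose the formulation whose R stays closest to one, provided its lead exceeds the scatter between devices.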